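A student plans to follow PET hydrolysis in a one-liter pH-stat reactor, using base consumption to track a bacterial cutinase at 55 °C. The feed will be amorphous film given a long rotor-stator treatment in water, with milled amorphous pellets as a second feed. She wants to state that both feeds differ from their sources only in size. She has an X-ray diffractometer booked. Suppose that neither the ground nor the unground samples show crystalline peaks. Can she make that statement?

**1. Which measurement must she add before anything else?**

She must compare the heat-capacity step at the glass transition in ground and unground material. Noncrystalline PET contains a mobile amorphous fraction (MAF) and a rigid amorphous fraction (RAF), and only MAF produces that step. Prolonged homogenization in water lowers the film's MAF and raises its RAF without significantly altering crystallinity. Pellets milled without pre-freezing likewise gain RAF while staying noncrystalline. An absence of diffraction peaks cannot exclude either change.

**2. How does she obtain and read the numbers?**

- She calibrates a differential scanning calorimeter for heat capacity.
- She weighs dry samples of each feed and its source.
- She heats each from below the glass transition through melting, and uses this first heating because melting wipes out the effects of processing.
- She measures the step height ΔCp, the cold-crystallization enthalpy ΔHcc and the melting enthalpy ΔHm, all per gram.
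- She calculates Xc = (ΔHm − |ΔHcc|)/(140 J/g) for crystallinity, then MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF.

If Xc stayed at 0.02 while ΔCp fell from 0.36 to 0.28 J/(g·K), MAF would drop from about 0.89 to 0.69 and RAF would climb from about 0.09 to 0.29. Mobile material would have become rigid. This would describe the feed without disqualifying it, as no calorimetric limit is established to predict hydrolysis.

**3. How should she prepare the pellets, and what should she report?**

She should freeze them in liquid nitrogen before milling, and scan that powder too. With Cut190*SS over three days at 63 °C, pre-frozen powders degrade about twice as much as powder from a different mill without freezing. That gap isn't established for her enzyme, temperature or scale. To test it, she can grind one pellet lot both ways in the same mill, hydrolyze equal masses side by side and compare release before the plateau. She should report all three fractions, and write "only in size" solely for a feed whose fractions match its source.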